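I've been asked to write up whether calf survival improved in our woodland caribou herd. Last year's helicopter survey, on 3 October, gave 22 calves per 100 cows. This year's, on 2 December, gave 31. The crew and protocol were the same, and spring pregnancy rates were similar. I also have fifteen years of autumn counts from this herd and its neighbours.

The natural first move is to subtract and call the gain of nine conservative, since calves had two more months to die. But I only count animals we find. Observed ratios can climb through autumn, possibly because mothers join conspicuous groups late. Sixty days might add anything from roughly nothing to twenty calves per 100 cows. That range rests on limited observational evidence, so I need our own slope.

I'll fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, separately for growth and decline periods. First I should plot survey date against year, because steady drift would make their effects inseparable.

Then I'll move both counts to 1 November, provided our records span it: adjusted ratio = observed ratio − b × (survey day − reference day). My gain becomes 9 − 60b. I'll repeat that at both confidence limits of b, even if it is nonsignificant, and include both surveys' sampling error. If zero remains plausible, I'll write that improved survival is not established.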